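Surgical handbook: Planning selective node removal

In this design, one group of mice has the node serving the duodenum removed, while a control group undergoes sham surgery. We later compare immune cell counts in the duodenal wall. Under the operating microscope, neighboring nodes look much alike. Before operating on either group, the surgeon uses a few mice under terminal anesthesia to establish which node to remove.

1. Load Chinese calligraphy ink, which marks the draining node in seconds from a confined deposit. India ink and graphite look similar but show no drainage, leaving you without a target.
2. Leave 2% Evans blue and Chicago blue aside, because their spread could make you remove unrelated nodes.
3. Verify that an ileal deposit stays compact and blackens a vessel and node within a minute, since only qualitative, single-brand observations support this choice.
4. Raise a 10 µl subserosal pocket in the duodenum, and photograph at one minute to guide later surgery.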